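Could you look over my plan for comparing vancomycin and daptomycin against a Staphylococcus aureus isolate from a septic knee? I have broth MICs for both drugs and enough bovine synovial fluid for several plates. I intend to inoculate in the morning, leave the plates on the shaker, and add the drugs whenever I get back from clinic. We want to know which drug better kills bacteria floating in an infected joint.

S. aureus aggregates grow in synovial fluid, so your return from clinic would decide what size you test. Infected joints can contain microscopic aggregates or visible clumps, which may respond differently.

Start at 10^5 CFU/ml, 37°C and 200 rpm. Dose one set at about 6 hours, when most cells lie in 5–30 µm aggregates and no clumps are visible. Dose another once clumps show, at around 9 hours. Timing varies between labs, so first image a pilot plate before, at and after 6 hours. Test both sizes before naming the better drug.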